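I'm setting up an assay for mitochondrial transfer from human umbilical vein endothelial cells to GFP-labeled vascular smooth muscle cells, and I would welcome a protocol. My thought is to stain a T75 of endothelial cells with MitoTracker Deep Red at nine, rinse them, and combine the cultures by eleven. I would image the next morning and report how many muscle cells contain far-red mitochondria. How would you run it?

That morning's schedule would probably overstate transfer, because rinsed endothelial cells keep releasing dye that labels the muscle cells' own mitochondria. Move the staining to the day before.

Treat the attached monolayer for 20 minutes at 37°C with 100 nM dye in 10 mL complete medium. Follow with PBS and five 10 mL medium washes. Most importantly, leave the flask in 12 mL dye-free medium for a consistent period, ideally 24 hours and at least overnight. Then discard the medium, rinse, trypsinize, neutralize and pellet. Wash twice in 10 mL medium and combine 1:1.

Each time, also culture donors over recipients in a 0.4 µm insert for the assay's full length. The positive percentage, minus that with unstained donors, should be close to zero. This matters because the timing has been established in few cell types.

When imaging, look for separate, moving organelles inside recipients. An evenly glowing network suggests dye, which can also pass through contacts, so verify important results with a mitochondrially targeted fluorescent protein.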